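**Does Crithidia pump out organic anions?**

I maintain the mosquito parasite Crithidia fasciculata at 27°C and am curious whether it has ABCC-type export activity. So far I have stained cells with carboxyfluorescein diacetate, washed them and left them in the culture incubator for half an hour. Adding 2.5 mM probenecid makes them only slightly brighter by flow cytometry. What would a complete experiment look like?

Run the assay at 37°C as well as 27°C. The best temperature for growth may be a poor one for detecting transport. In the related Trypanosoma cruzi, inhibitors that barely register at 27°C can shift roughly a third to a half of cells at 37°C, probably because warm controls lose dye faster. That knowledge rests on one strain, and warming does not help every dye or treatment. Crithidia may also tolerate heat poorly, so treat this as a pilot and check viability for every treatment at 37°C.

1. Prepare inhibitors and vehicle controls in RPMI. Titrate around 7.5 mM probenecid, 600 µM indomethacin and 200 µM MK-571, the most ABCC-selective of these. Your probenecid dose is probably too low. Don't overshoot, as 900 µM indomethacin or 300 µM MK-571 can be toxic over a day.
2. For energy depletion, pretreat separate cells for 60 minutes with 40 mM azide or 1 mM iodoacetic acid in glucose-free PBS. Keep them and their controls in PBS throughout.
3. Load one million cells with 5 µM carboxyfluorescein diacetate for 30 minutes at each temperature, with inhibitor or vehicle. Put an aliquot on ice to reveal loading differences.
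4. Spin at 1,000 × g for 10 minutes. Resuspend in prewarmed, dye-free medium containing the same transport inhibitor, and incubate for 30 minutes at the assay temperature.
5. Spin again, resuspend in cold PBS and hold on ice until acquisition.
6. At each temperature, gate at the matched control's 95th percentile and subtract its positive percentage.
7. From median fluorescence, calculate the inhibition index as treated divided by control, and the efflux index as after loading divided by after efflux.
8. Compare media with and without glucose, which should raise the efflux index if export requires energy.

Inhibitor-sensitive, energy-dependent export would support ABCC-like activity, although it would not identify the protein.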